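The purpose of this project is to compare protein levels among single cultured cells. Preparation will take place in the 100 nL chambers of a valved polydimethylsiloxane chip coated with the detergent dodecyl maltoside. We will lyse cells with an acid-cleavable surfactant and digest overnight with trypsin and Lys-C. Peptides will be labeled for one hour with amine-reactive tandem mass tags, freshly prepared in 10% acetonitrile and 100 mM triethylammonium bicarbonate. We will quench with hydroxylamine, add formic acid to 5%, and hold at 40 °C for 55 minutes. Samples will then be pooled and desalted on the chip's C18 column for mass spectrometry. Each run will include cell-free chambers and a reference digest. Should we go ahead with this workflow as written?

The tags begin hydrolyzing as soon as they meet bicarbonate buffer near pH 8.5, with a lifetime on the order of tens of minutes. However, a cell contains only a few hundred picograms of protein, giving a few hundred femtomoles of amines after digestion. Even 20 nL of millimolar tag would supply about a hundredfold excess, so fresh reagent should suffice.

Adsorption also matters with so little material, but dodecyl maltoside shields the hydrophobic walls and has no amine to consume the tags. Those walls also meet every reagent we add. Does a quench designed for tubes carry over to silicone? Hydroxylamine is used in excess, so some will remain when the formic acid arrives. On paper it should simply become protonated, and nothing in the set-up predicts harm.

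The difficulty has come to light only through experiment. Hydroxylamine followed by formic acid can produce bubbles and darken the channels, and in 100 nL a bubble can displace sample or block flow. The evidence is limited and the cause unproven. Bicarbonate is the obvious source of gas, yet the trouble disappears with a Tris quench in the same buffer. Tris has a primary amine, so it still consumes leftover tag.

We should change the quench before going ahead. Use Tris at pH 8 and about 50 mM final for one hour, then acidify as planned. First run the sequence through a blank chip to confirm that the chambers stay clear. I am fairly confident in the substitution, though these conditions may not be optimal.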